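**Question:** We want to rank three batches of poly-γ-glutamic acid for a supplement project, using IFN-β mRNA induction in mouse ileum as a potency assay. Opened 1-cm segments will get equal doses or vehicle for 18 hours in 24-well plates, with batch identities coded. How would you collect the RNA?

**Best answer:** Ask first whether your specimen will still be in one piece. If a specialized part breaks away, measuring the rest misstates the whole. Retinal cell densities, for example, read high when dissection takes off the thinly populated margin.

Overnight ileum loses its villi to the medium. Collect only the segments and a potent batch could look as inert as a poor one.

Those villi can contain all the induction you can detect, so give them their own tube. Gather the medium and cold PBS rinses with a wide-bore tip, start with a five-minute spin at 500 × g and 4 °C, and lyse the pellet immediately. Extract the wall separately. Compare batches within mice on segments matched for Peyer's patches, or the stronger response of villi from patch-bearing segments could pass for greater potency.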